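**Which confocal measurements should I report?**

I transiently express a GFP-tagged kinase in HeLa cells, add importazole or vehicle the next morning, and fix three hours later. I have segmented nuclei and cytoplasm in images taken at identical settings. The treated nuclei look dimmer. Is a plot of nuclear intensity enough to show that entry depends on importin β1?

**Best answer:** Add a nucleus-excluded GFP fusion driven by the same promoter, and measure both compartments for both constructs. Three hours of importazole can lower transiently expressed protein overall, dimming even the cytoplasm during a real import block.

Subtract background, then divide drug by vehicle intensity for each compartment. Claim dependence only if your kinase consistently retains proportionally less nuclear than cytoplasmic signal, and its nuclear loss exceeds the control's general dimming.

Not every lab sees this decline, and your kinase could turn over differently from the control, so also blot whole lysates of each, with and without drug.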